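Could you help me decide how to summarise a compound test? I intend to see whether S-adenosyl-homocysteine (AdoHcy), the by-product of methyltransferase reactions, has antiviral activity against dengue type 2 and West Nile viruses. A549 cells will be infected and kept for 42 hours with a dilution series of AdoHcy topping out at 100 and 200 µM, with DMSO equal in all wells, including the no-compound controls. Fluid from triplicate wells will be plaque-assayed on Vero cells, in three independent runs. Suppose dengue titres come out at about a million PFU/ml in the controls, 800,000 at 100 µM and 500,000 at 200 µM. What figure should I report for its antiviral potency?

Your titres fall by 20% at 100 µM and 50% at 200 µM, which is only 0.1 and 0.3 log. At a countable dilution, that means roughly 100, 80 and 50 plaques, with counting errors of about 7 to 10 per well. Nine wells per dose can resolve a halving if each run agrees against its own control, but the 20% drop is marginal. The halfway point also sits at your highest dose, so a fitted curve would have no lower plateau to constrain it.

I would consider whether the compound runs out or ever reaches its target. A millilitre at 200 µM holds 200 nmol, while a few hundred thousand cells occupy roughly half a microlitre, so uptake alone cannot drain the medium. However, AdoHcy crosses membranes poorly, and intracellular AdoHcy hydrolase can clear it much faster than your 42-hour incubation. Its concentration at the viral methyltransferase could therefore be far below what you added. That could explain weak activity, and it means your figure describes the applied dose, not affinity for the enzyme.

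The other concern is that a twofold fall needs only a modest effect on the host. AdoHcy can inhibit cellular methyltransferases too, and slower growth over one or two doublings could account for some of the loss. Poor entry makes severe toxicity less likely, but you need a matched viability measurement before calling the effect virus-specific.

I would report an apparent EC50 of roughly 200 µM against dengue type 2, stating alongside it that this is about 50% inhibition at the highest concentration tested and not a well-bracketed fit. The EC90 is above 200 µM. Describe that as weak, marginal activity, and report West Nile virus separately from its own titres.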